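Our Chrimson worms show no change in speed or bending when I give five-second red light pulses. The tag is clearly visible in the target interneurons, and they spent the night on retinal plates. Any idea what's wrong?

My first suspect is too little light. Measure it at the agar surface and aim for roughly 1 mW/mm² at 590 to 630 nm, then try a range up to a few times that. Chrimson peaks near 590 nm, so a 660 nm LED drives it much less effectively.

Next is the retinal, since the tag glows whether or not the channel has its chromophore. Use fresh all-trans retinal at 100 to 500 µM in the OP50, keep the plates in foil, and raise worms on them from hatching. Also film under infrared or very dim light, because white illumination can activate and desensitise Chrimson before your pulse.

The quickest test is to put a proven Chrimson strain on the same plates and rig. If it fails too, the problem is light or retinal. If it responds, your neurons may affect something you aren't measuring. Score reversals and turns aligned to light onset, both on and off food, and try 20 to 30 second pulses a minute or two apart, alongside no-retinal controls. Total bending can also stay flat if undulation and turning change in opposite directions. To check, reconstruct posture from the first two wild-type eigenworms (principal components capturing undulation) and from the remainder (turning), then average each mode's amplitude around light onset during forward crawling.

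If there's still nothing, sequence the construct and check that the tag reaches the membrane. Imaging GCaMP in those cells will then tell you whether they're being activated at all.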